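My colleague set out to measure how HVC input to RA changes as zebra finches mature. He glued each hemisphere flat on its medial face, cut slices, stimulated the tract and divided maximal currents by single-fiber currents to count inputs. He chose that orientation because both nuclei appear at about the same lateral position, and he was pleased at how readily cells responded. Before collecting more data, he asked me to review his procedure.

The arithmetic is reasonable, but I would change the mounting before using more birds. The positions of two nuclei do not reveal the course of the fibers between them. A flat cut can spare enough axons to give reliable responses while interrupting others, which lowers both the maximum and the count. If that loss differs with age, it can imitate developmental pruning.

He should rest the medial face on a platform sloping at about 26°, with the dorsal side toward the bottom, and cut 300 µm slices.

This recommendation has only anecdotal backing, so he should prepare one side of a few brains each way and record under identical conditions. The deciding measurement is the maximal evoked current, accepted once a threefold stronger stimulus produces no increase. If it is larger after tilting and single-fiber responses are comparable, more inputs have survived. If it is not, he should recheck the direction and explore angles on either side.

He should then use the chosen plane at every age, keep his earlier recordings separate and present all counts as minimum estimates.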